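When does tidying up remove the evidence? Food microbiologists identify bacteria by sequencing the gene gyrB, but their primers also copy a relative, parE. For some species, that relative supplies most of the reads, so deleting it as off-target makes common organisms look rare. A narrow idea of where signal belongs can exclude most of it.

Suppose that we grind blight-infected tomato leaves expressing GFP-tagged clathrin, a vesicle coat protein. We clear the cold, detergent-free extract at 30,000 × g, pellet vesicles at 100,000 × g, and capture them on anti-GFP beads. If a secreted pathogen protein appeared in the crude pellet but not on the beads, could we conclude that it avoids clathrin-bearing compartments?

Like the deleted reads, the first pellet is rejected on an assumption, here that everything relevant is small. Any larger carriers go with it, so the negative could be false.

In tomato's relative Nicotiana benthamiana, the few tested pathogen proteins that enter host cells co-purify mainly from the 30,000 × g pellet, although both crude pellets contain them and clathrin. Plant clathrin's persistence on larger compartments called endosomes is probably why. For tomato, this remains a suspicion. To settle it, give the slower pellet priority, capture both separately without detergent, and compare what the beads recover from equal amounts of leaf.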